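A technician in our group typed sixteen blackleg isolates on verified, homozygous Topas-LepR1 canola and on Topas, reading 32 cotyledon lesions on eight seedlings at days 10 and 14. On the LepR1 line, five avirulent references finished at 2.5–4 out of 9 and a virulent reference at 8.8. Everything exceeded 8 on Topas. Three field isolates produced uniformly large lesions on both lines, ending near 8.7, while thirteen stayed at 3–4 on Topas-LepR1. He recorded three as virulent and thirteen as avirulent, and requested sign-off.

The usual reading takes a high score as virulence, and its flaw is that a host background which expresses the gene weakly can give avirulent isolates high scores too. This is a concern with Westar-derived LepR1 material, or with any line supported by just one avirulent control, since the effect differs from isolate to isolate. Here the gene is in Topas, where it is strongly expressed, and the line held all five avirulent references down. The cause of that error is absent, and the ordinary reading applies.

The review therefore needs only the routine checks.

1. Confirm the plant material. He used verified, homozygous seed with a single resistance gene and compared it with the matching parent.
2. Confirm that every isolate could cause full disease. All passed 8 on Topas by day 14, so poor inoculum or general slowing by the host does not explain the low scores.
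3. Take the boundaries from the controls. Avirulent references should fall around 2–5 and the virulent one above 8. His do, with a wide gap between them and no field isolate inside it.
4. Look at the lesions behind the means. He read enough of them on both dates, and the three high scorers gave uniformly large lesions. The other thirteen remained restricted through day 14.
5. Compare each isolate across the two hosts. Three caused essentially the same disease with or without LepR1, which makes them virulent. Thirteen were clearly checked by the gene while fully attacking the parent, which makes them avirulent.

His calls are approved as written. Clear results on a validated differential need no second background, and another run would only cost seed and time. The report can state that three of these sixteen isolates are virulent on LepR1 in the cotyledon assay. How LepR1 crops perform in the field remains a separate question.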